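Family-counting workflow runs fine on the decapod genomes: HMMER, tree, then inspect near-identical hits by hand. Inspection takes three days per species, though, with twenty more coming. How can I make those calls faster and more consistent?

I'd turn your manual criteria into a script that sorts the near-identical hits, then inspect only the ones it can't resolve. The species you've already curated give you a ready-made test set.

For each assembly, map the genomic reads once and calculate depth with mosdepth, keeping reads with low mapping quality so that recent duplicates don't look artificially shallow. Flag gene pairs above roughly 95% coding identity. For each, record depth relative to single-copy BUSCOs, coordinates, contig length, HMM coverage and how well 10 to 20 kb of flanking sequence aligns with minimap2. Exclude repeats from the depth and flank scores, as they can swamp both in decapods. Also search each unmasked assembly for endogenous nimaviruses, large integrated DNA viruses whose host-like genes can get counted once per viral copy.

Apply the rules in a fixed order. First collapse isoforms, and merge neighbouring models that cover complementary parts of one protein. List copies inside a viral element separately from host counts. Call a pair allelic when both are near half depth and their flanks align throughout, especially if one lies on a short contig. Accept a duplication when both have normal depth and distinct flanks, or when long reads span both tandem copies. Reasonable starting windows are 0.35 to 0.65 times normal depth for alleles and 0.8 to 1.3 for separate loci, with anything above 1.5 flagged as possibly collapsed. Send intermediate values, conflicts and possible sex-linked loci for review. Review normal-depth copies with matching flanks as a group, extending the shared sequence to its ends and checking for viral polymerase, capsid and envelope genes.

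Tune the cutoffs on some of your finished calls and check them on a species you held back. Have the script draw one page per doubtful case, showing the subtree, depth and a dot plot, since gathering those views is often the slowest part. Log a reason for each decision, and spot-check about 5% of automatic calls.

Where raw reads aren't available, rely on flanks and synteny and report minimum and maximum counts. You can then save hand inspection for families where that range would change your conclusion.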